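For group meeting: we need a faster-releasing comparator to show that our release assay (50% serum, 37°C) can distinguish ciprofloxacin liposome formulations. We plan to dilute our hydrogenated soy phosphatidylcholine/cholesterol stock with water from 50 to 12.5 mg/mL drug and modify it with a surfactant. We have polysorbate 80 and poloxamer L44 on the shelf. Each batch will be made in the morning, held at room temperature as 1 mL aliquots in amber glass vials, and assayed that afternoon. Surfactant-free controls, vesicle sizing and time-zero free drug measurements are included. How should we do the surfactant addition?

We need surfactant to get into a bilayer that is well suited to keeping it out. Hydrogenated soy phosphatidylcholine melts above 50°C, and with cholesterol it is tightly packed at room temperature. We could heat it to encourage insertion, but that risks losing the drug before the assay begins. We want vesicles that start loaded and then empty faster.

Our dilution may offer a gentler route. Assuming the stock is roughly isotonic, adding three volumes of water cuts the external osmolarity to a quarter, so water enters the vesicles and stretches their membranes. That should briefly loosen the packing and let surfactant insert. The tension can then relax as a little solute escapes, so if we dilute first and add surfactant later, we may miss the opportunity and get something much like the control. Adding it to undiluted stock would instead expose unstretched vesicles to a high surfactant concentration, with less predictable results.

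Of our two candidates, polysorbate 80 has an oleoyl chain that can anchor among the lipids and disorder them. Poloxamer L44 relies on a short, weakly hydrophobic polypropylene oxide block and seems less likely to stay in such a rigid membrane. Polysorbate can oxidize and hydrolyze, but a few hours in amber vials gives little time for either. It could also dissolve vesicles or cause an immediate burst, though our sizing and time-zero free drug measurements would reveal that, and the surfactant-free controls will show what water alone does.

So let's dissolve polysorbate 80 in the dilution water and add three volumes to one of stock at room temperature, mixing promptly and identically each time. We can start with 0.1, 0.2 and 0.4% final, and keep the lowest level that clearly speeds release while leaving size and encapsulation close to the control. We can be fairly confident about the choice of surfactant and order of addition, though less sure which concentration will suit our lipid content.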